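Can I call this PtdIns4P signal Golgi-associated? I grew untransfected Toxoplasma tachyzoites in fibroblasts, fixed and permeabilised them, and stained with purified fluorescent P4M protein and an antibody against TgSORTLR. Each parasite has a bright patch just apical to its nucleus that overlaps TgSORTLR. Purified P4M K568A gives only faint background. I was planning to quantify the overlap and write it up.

Yes, go ahead. A bright apical P4M spot is suspect when living parasites express a lot of the probe. Under those conditions it can cause vesicles carrying dense granule cargo to accumulate, probably by tying up the lipid they need to mature, and the resulting cluster is easily taken for the Golgi.

That process takes hours of membrane traffic in a living cell. Your parasites were already fixed when they first met P4M, so it cannot have stalled their granules. You have no need for an expression series or a weaker binder on that account.

Check single-label samples for bleed-through, acquire unsaturated stacks with constant settings, and subtract background. Then calculate the Pearson coefficient between P4M and TgSORTLR within each parasite's outline, and summarise by independent replicate. Show the K568A stain alongside as evidence that the signal depends on lipid binding.

If the overlap holds, report PtdIns4P staining at the Golgi/trans-Golgi. State your fixation and permeabilisation conditions, as you would for any lipid stain, since they affect which pools remain detectable.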